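When does a buffer stop being a bystander?

The enzyme KPC-2, which breaks down antibiotics, is customarily assayed in phosphate. Phosphate competes weakly with its substrate, probably for the same pocket, and at buffer strength this makes the enzyme appear several times less efficient. The kinetic curves still look normal.

Phosphate can also distort bacterial growth tests. In mildly acidic broth, a concentration that cells tolerate by itself can sharply deepen inhibition by organic acids, possibly through ionic strength. A buffer-only control misses this. Both methods keep one ingredient high and constant, so its influence is credited to something else.

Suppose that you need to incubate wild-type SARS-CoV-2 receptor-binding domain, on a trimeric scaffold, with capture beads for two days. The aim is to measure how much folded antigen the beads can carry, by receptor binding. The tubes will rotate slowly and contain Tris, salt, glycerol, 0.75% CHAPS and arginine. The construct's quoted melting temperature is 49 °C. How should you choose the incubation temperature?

This recipe also has a fixed ingredient concentrated enough for slight effects to count. CHAPS stands where phosphate stood, although it probably acts by binding unfolded protein. A warm incubation could load damaged antigen and understate the beads' useful capacity. Since the detergent aids solubility, adjust the temperature before weakening the recipe.

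The midpoint is about 37 °C in 0.75% CHAPS, roughly 12 °C below the quoted, detergent-free value. Experience varies between labs, and detergents stabilise some proteins, so verify each pairing.

1. Record tryptophan fluorescence from 20 to 95 °C in the complete buffer and a detergent-free control.
2. Find the steepest point of the first transition, and where the curve leaves its baseline.
3. Incubate below that onset, starting 10–12 °C under the complete buffer's midpoint.
4. If you cannot measure first, use about 25 °C for this construct and formulation.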